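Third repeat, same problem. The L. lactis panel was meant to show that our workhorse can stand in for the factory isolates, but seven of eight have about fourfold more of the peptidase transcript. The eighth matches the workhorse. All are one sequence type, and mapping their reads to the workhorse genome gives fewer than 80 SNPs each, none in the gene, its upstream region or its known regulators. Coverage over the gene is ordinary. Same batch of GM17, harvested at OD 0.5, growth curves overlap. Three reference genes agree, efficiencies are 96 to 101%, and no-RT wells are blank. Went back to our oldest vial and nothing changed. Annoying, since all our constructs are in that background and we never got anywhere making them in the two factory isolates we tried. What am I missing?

The likeliest answer is that the difference is real and the workhorse is the unusual one. The oldest vial only rules out recent drift, and mapping to the workhorse hides anything it lacks. Your failed constructs hint that the factory isolates carry a restriction-modification system, which destroys incoming DNA and can alter transcription by methylating an otherwise identical promoter. I'd use the eighth isolate to narrow things down:

1. Assemble the genomes and unmapped reads, looking for DNA that separates the seven from both low strains, including intact restriction-modification genes. Plasmids come first, since lab strains often lose them and they can also carry proteinase and peptide transport genes that alter CodY repression. Methylation leaves most genes unaffected, so if a system fits, look for a modified site just upstream by methylation-aware sequencing.
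2. Intersect the SNP lists. A variant shared by all seven but absent from the eighth is a strong candidate, especially in transport or amino acid metabolism. Keep those shared by all eight too, since the eighth could be low independently.
3. Check for IS insertions near the gene and its regulators by spanning PCR or long reads, since SNP calling misses them.

Meanwhile, I'd run two other CodY targets on the existing cDNA. If they also rise, that points to nitrogen signaling, and otherwise to something local.

The constructs needn't be abandoned. I'd compare peptidase activity in milk, where the GM17 gap may vanish. If it persists, moving the candidate plasmid, methyltransferase or allele into the workhorse tests the cause and could repair the model. Failing that, the workhorse remains useful for mechanism, with peptidase conclusions checked in unmodified factory isolates.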